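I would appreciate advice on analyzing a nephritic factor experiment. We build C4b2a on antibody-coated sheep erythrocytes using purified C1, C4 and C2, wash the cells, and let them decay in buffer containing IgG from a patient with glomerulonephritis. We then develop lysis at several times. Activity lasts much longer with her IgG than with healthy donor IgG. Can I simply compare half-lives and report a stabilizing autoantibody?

Yes, a half-life comparison is the right analysis. Your enzyme is C4b2a, the classical pathway convertase, so the activity you describe is that of a C4 nephritic factor.

Extra care is needed for antibodies against the alternative pathway enzyme, C3bBb. Properdin binds that complex, and some antibodies stabilize it only when properdin is absent or blocked, despite remaining ELISA-positive when a little is added. Those require functional testing in both conditions. Your convertase does not use properdin, and your decay mixture supplies none, so that comparison is unnecessary.

Subtract spontaneous lysis and express each reading as a fraction, y, of complete lysis. Calculate lytic sites per cell as Z = −ln(1 − y), avoiding readings near saturation. Plot ln Z against decay time. If the plot is straight with slope −k, the half-life is 0.693/k. Compare her result with several healthy IgG preparations at the same concentration in the same run. If it reproducibly exceeds their range, report IgG-mediated stabilization of C4b2a.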